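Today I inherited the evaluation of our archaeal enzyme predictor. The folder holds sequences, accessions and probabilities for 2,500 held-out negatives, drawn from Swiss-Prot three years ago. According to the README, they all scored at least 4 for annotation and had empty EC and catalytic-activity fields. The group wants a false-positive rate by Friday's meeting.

I could simply divide the flagged count by 2,500, but what says these proteins are nonenzymes? The score only tells me that their records are full. A helicase described through Gene Ontology terms could pass that filter, and I would count a correct prediction as wrong.

I need fresh records, with exact sequence matches to archives for obsolete entries. Checking only flagged proteins would leave me no comparison, so I will grade everything with the probabilities hidden.

My rules will deal with inhibitors, pseudoenzymes and noncatalytic subunits before trusting names. Explicit EC, reaction or catalytic ontology annotations will mean enzyme, while name or family hints will mean likely enzyme. Nonenzyme will require a known noncatalytic job without catalytic evidence. Anything thin or contradictory stays uncertain. I will read some of each.

Then I can compare counts, average probabilities and flagged fractions by grade. Friday's slide gets three rates, covering all proteins lacking enzyme annotation, supported nonenzymes, and supported plus uncertain proteins. I need that last one because obvious cases like ribosomal proteins could flatter us.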